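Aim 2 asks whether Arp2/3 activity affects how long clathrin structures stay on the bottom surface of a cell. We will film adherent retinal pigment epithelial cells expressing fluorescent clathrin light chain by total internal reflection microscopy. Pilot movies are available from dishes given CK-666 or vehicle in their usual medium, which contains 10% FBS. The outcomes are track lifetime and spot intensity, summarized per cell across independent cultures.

**Eligible data.** Pilot movies will serve only to tune tracking. Cells treated in 2–10% serum keep much of their branched actin, which would bias the estimated effect toward zero.

**Conditions.** Definitive cultures will spend about 18 hours in DMEM with 0.1% FBS. They will then receive 200 µM CK-666 or 0.2% DMSO for 4 hours at 37°C in L-15 with 0.1% FBS, without added CO₂. Filming will take place in that same medium, since branches return within 30 seconds in warm, drug-free medium with serum.

**Contrasts.** The primary comparison is drug against starved vehicle. Comparing starved vehicle with a 10% FBS reference will separately estimate the effect of starvation, which itself enlarges flat lattices.

**Inhibition criterion.** Neither clathrin movies nor changes at the cell edge establish branch loss at lattices. Sister coverslips from every arm will therefore be unroofed for platinum replica electron microscopy and scored for the fraction of lattices contacting branched networks. Unchanged lifetimes will be reported as inconclusive unless controls retain networks and most treated lattices lack them.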